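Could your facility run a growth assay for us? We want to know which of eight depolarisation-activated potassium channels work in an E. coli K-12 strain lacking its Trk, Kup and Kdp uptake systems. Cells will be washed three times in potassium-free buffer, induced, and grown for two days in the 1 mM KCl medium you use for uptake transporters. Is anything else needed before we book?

The usual concern is potassium carried over from the starter culture, but your washes cover that. What concerns us is that a single condition, chosen for another class of protein, will deliver every verdict. When a test is pitched for the strongest performers, lesser ones can be indistinguishable from blanks. A moderate spin pellets clusters of the enzyme CaMKII's alpha form, for example, but leaves most beta clusters suspended, probably because they are smaller or less dense.

Our medium could be that inadequate spin. Growing bacteria are strongly negative inside, so your channels may seldom open, and we might report working ones as inactive.

We can't be sure of this in E. coli. The precedent is trk1Δ trk2Δ yeast, where full-length hERG can rescue at about 5–10 mM KCl while failing at 1 mM, and even that varies between labs. Please book a pilot with your channels and empty vector at 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. All should grow at the top concentration unless a construct is toxic. We will find where empty vector begins to grow, and set the assay just below that, provided that a reproducible channel advantage appears there.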